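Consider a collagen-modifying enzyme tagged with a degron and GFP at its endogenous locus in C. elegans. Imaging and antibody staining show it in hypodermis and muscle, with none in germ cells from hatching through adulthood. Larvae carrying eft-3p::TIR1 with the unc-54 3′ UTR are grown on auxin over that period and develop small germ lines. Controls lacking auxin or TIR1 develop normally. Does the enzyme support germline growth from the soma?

Yes, the usual reading holds. Caution is needed when a target is also present in germ cells, because this driver can degrade it there during auxin treatment. Reports of that effect vary between labs, so for such targets you should measure germline protein yourself and compare germline-only with single-tissue depletion.

This enzyme, however, is absent from germ cells throughout treatment, so they have none to lose. Compare germline size with the controls as planned, and conclude that the enzyme promotes germline growth non-autonomously. Single-tissue drivers can then identify which somatic tissue matters.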